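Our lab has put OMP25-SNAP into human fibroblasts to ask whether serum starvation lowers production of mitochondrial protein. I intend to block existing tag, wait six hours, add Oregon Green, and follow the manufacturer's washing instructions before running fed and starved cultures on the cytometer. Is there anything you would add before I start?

Run a time course first. During the usual warm washout, mitophagy can remove signal, making faster turnover resemble lower production. This happens in activated mouse CD8+ T cells, but your fibroblasts need their own check.

Wash cold and read both cultures immediately. Chase other aliquots at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Subtract time-matched tag-negative medians, then divide by the corrected initial signal. If specific signal is stable, keep the standard washout. If it falls, compare production using the immediate reading. Protection by bafilomycin points to lysosomal clearance.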